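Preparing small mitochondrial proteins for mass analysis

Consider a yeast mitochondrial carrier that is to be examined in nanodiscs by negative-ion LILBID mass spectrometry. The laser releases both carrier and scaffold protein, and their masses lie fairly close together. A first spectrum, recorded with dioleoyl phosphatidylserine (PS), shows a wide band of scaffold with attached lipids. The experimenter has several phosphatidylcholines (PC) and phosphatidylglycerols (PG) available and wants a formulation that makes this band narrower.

Choose the chains first. Removing headgroup charge or hydrogen bonding seems helpful, but dioleoyl PS, PG and PC remain on the scaffold in nearly equal numbers. Try dimyristoyl PG, which should cut the load by about half. Shortening the chains of PC achieves little. If the carrier fits a smaller disc, a shorter scaffold removes a few additional lipids. These expectations rest on limited evidence from empty discs, so compare scaffold peak widths at one fixed laser energy, and confirm that the carrier still functions in the new lipid.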